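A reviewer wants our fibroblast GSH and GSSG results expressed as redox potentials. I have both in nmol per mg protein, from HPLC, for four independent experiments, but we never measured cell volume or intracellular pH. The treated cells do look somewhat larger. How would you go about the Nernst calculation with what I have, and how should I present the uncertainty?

Calculate the potentials using an assumed volume and pH, and label them as estimates. About 5 µL of cell water per mg protein and pH 7.2 are reasonable working values. Dividing nmol/mg by µL/mg gives mM, which you must convert to molar because GSH is squared.

At 37 °C, E in mV = E° − 30.8 × log10([GSH]²/[GSSG]), with E° about −240 mV at pH 7.0 and −252 mV at pH 7.2. For example, 30 nmol/mg GSH and 0.3 nmol/mg GSSG become 6 mM and 0.06 mM, giving −245 mV. Check that your GSSG is expressed as GSSG molecules rather than GSH equivalents.

Calculate E separately for each experiment and condition. Plot all four pairs, and report the mean treated minus control difference with its paired 95% confidence interval.

Present the assumptions as a separate sensitivity analysis, perhaps covering 3 to 7 µL/mg and pH 7.0 to 7.4. Doubling the volume makes E about 9 mV more positive, and each 0.1 unit rise in pH makes it about 6 mV more negative. Errors shared by both groups cancel in the difference, so that is your most defensible result.

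The larger treated cells matter only if their water per mg protein changed, and bigger cells usually contain more protein too. Even 30% more volume per mg would shift them only 3.5 mV more positive. Show that scenario alongside a pH difference of 0.1 between groups. A 20 mV effect would survive both, whereas 5 mV would be inconclusive. If yours is borderline, measure suspended cell diameters, counts and protein in one more culture, since adherent cells can look larger simply by flattening.

Keep the measured GSH and GSSG as your primary data, and describe the potentials as whole-cell estimates, since GSSG in compartments such as the ER makes them more oxidized than the cytosol.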